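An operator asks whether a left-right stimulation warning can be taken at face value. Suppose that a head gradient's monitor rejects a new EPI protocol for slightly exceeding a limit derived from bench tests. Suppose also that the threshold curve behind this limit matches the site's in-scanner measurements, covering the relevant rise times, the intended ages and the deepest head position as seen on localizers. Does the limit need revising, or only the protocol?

Only the protocol needs changing. A bench-derived limit is suspect when it has never been checked in the scanner: on the Impulse coil, the face responds to left-right switching far earlier than bench tests or simulations predict. Here, scanner data already confirm the curve for the right people at a verified position, so it does not matter whether other head gradients generally share that problem. Treat the warning as valid. Reduce the readout amplitude or lengthen the ramps until the monitor accepts the sequence, keep the present limit, and scan as normal.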